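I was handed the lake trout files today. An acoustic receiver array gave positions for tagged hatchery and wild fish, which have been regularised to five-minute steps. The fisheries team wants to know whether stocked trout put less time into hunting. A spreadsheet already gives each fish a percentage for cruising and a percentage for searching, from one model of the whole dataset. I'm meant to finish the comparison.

What would that model do with a trout weaving loosely around a prey shoal? If its only search state describes tight turning, the weaving could land in cruising. Stocked fish could then look like reluctant hunters just because they cover more water. I can't scale everyone up equally, since each fish may lose a different amount, and clean convergence wouldn't reveal the trouble.

So I need two pooled hidden Markov fits, one with the existing pair of states and one with focused search, broad search and transit. I'll fix poorly located intervals as a known state, use gamma step lengths and wrapped Cauchy angles with mean zero, and try roughly 25 starting sets.

Most of my effort should go into the plotted paths. Are slow, twisting sections currently called cruising? Does the third state capture them and leave only swift, straight swimming? If so, I'll keep it. If its labels are scattered meaninglessly, two will do, even if BIC prefers three.

Then I'll list both search fractions and their sum for each trout, and see whether any hatchery effect survives. I have no feeding records, and the middle state could partly be unhurried travel, so my summary must say that.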